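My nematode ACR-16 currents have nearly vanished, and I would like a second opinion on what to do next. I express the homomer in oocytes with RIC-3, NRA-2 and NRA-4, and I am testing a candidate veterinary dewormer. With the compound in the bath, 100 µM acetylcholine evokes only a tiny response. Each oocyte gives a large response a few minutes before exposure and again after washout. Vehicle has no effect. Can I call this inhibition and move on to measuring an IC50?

You can treat this as reversible inhibition and proceed.

A mix of several accessory proteins deserves suspicion when oocytes never develop a useful current. Helpers that are beneficial separately can reduce functional expression together, and the remedy then is to test each with RIC-3 separately. Here, every cell responds strongly before the compound and after its removal. Working receptors are plainly at the surface, and the helpers are the same throughout those few minutes. There is no reason to rebuild your mix.

Choose an acetylcholine concentration near the EC50 and apply it until successive peaks agree, leaving enough time for recovery from desensitization. Preapply each concentration of compound for a fixed interval, then apply it together with acetylcholine. Hold the voltage and solvent concentration constant, and include control pulses to track rundown.

Divide each peak by that oocyte's control response and fit the fraction remaining to 1 / (1 + (concentration / IC50)^h), where h is the Hill slope. Repeat with oocytes from another frog, and report the agonist concentration and accessory proteins alongside the estimate.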